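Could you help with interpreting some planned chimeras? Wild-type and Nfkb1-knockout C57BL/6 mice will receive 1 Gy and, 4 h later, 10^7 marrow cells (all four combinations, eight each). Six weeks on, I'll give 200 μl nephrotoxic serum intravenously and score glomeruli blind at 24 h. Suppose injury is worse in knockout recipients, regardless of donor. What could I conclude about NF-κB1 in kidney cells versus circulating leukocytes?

I first ask what makes a marrow chimera informative. The method was developed in lethally irradiated mice, whose own stem cells are largely destroyed, so that blood cells take the donor's genotype. Do these recipients have that property? C57BL/6 mice usually need roughly 9 to 11 Gy, and 1 Gy leaves much of the host marrow alive and competing.

Could 10^7 cells compensate? Some should engraft, but the host has a few hundred million marrow cells to begin with. My rough expectation is a donor minority, perhaps 10 to 30%, whereas I would want about 90% or more. The neutrophils that drive much of the injury at 24 h would therefore mostly have the recipient's genotype. Injury would track the recipient even if NF-κB1 acted entirely in leukocytes.

So I could conclude that host NF-κB1 deficiency worsens injury, but I could not assign the effect to kidney cells or exclude circulating leukocytes. I would use ablative conditioning, such as two doses of about 5 Gy after checking that the knockouts tolerate it, and confirm myeloid replacement with CD45.1/CD45.2 before giving serum. The same pattern would then implicate radioresistant host cells, which include kidney cells but also endothelium elsewhere and some resident macrophages.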